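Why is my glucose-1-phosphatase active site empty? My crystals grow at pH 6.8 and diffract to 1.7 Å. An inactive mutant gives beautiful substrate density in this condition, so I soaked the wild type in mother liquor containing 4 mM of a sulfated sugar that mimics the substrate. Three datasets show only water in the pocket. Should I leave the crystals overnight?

Check pH first. A charged mimic can weaken roughly a hundredfold over 2.5 pH units, so it may not bind where your substrate does, however long you wait. Measure IC50 at fixed substrate concentration from pH 6.8 to well past the activity optimum. Soak at the most inhibitory pH your crystals survive, in fresh solution with concentrated buffer, around 0.5 M, and nearly saturating inhibitor. Keep that pH, buffer and inhibitor concentration in the cryoprotectant. Evidence for this approach is narrow, so let your own curve choose the pH.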